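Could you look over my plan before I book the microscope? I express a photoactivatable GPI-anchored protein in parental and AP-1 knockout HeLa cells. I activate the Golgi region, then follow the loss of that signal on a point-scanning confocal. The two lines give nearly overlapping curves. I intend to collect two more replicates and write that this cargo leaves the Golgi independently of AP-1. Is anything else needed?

Yes. Without AP-1, microtubule-dependent tubules can drain unsorted cargo at normal speed, so overlapping curves can hide a defect. Repeat both lines with and without 10 µM nocodazole, added four hours before activation and maintained. Activate and measure all the scattered stacks, checking that parental cells still export. Fit exit time constants and divide knockout by parental in each condition. A larger ratio in nocodazole suggests a bypass, though it does not give AP-1's share of normal traffic. With microtubules intact, also look for excess tubules shared with a normally separate cargo.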